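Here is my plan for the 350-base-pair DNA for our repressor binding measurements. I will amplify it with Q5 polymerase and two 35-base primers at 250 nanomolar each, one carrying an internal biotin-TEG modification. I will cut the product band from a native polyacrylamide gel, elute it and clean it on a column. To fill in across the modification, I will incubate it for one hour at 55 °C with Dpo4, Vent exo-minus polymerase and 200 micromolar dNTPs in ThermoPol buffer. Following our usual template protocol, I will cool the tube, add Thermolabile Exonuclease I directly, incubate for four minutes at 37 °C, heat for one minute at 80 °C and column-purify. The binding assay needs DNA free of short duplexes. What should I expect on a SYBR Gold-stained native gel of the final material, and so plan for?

Short duplexes would need both a source of short DNA and an opportunity to form. Your last steps do provide an opportunity, because Vent and dNTPs are still present when the exonuclease goes in, and Vent survives heating to 80 °C. If much primer remained, transient pairing could be extended into double-stranded products during the fill-in or the later warming. Exonuclease I would leave those intact, and a column might retain them.

What would supply the primers, though? You cut the 350-base-pair band from polyacrylamide before adding either fill-in polymerase. Free 35-base primers and their dimers run far from that band, so nearly all are discarded with the rest of the gel, and the column reduces free primer further. The starting concentration of 250 nanomolar therefore says little about this tube. Traces may carry over, but you add no fresh primer and do no cycling that could amplify them.

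The product itself is an unlikely source of small pieces. Where Q5 stalled at the modification, it left a recessed 3′ end and a 5′ overhang, which is a substrate for fill-in but not for Exonuclease I, since that enzyme needs a single-stranded 3′ end. A typical duplex of this length should also stay paired for a minute at 80 °C in magnesium-containing buffer. A very AT-rich sequence might partly open, but its strands would still be long. Incomplete bypass or an extra untemplated base would alter the end slightly, without releasing a short duplex, and a native gel might not resolve either change.

You should expect one dominant band near 350 base pairs, perhaps slightly retarded by the modification, with no appreciable band in the primer-dimer region. I am fairly confident of that, although SYBR Gold may reveal faint traces in a heavily loaded lane. Keep the protocol as written, run an aliquot on the gel you planned, and expect to use the material for binding without a second gel purification.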